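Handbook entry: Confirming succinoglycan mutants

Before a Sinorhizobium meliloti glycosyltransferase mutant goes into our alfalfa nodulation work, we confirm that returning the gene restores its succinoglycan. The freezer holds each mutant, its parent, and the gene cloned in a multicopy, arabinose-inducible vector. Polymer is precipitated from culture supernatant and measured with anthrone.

Most people would add arabinose and score that culture, yet surplus enzyme can suppress polymer and hide a rescue.

1. Assay with and without arabinose, omitting glucose, because background expression may suffice and glucose can repress it.
2. Accept repeatable uninduced recovery over the empty-vector mutant as complementation, since the gene is already working.
3. Induce the construct in the parent too. If yield or growth falls below its empty-vector control, that dose cannot disqualify the gene.

Evidence for this effect is narrow, and some genes need induction, so keep both conditions.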